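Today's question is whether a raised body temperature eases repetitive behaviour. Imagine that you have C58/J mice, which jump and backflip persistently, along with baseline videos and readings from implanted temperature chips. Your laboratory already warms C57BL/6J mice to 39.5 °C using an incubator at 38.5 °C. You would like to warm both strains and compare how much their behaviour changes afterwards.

Before you count a single jump, ask what temperature each mouse will experience. That incubator takes C58/J above 40 °C, even though it starts out cooler. An overheated mouse may stop jumping, and you would call that improvement. C58/J needs roughly 33.5 °C, fully five degrees less, so trimming one degree is inadequate. That figure has limited replication, so try it on two or three closely watched animals. Wait for a plateau, add half a degree if they fall short, and back off near 40 °C. Compare behaviour only when body temperatures match.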